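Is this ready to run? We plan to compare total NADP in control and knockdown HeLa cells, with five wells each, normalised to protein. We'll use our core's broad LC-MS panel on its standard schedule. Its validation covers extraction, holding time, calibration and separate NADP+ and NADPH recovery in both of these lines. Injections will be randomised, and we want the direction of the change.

**Best answer.** Fragile molecules on a general panel do make me pause, because prepared samples can keep changing, much as protein droplets grow harder to dissolve with age. An untargeted NADP result can even have the wrong sign, probably because the cofactors decay or interconvert unequally between groups. That would call for checking related metabolites and remeasuring fresh cells with a protective, targeted assay.

But the error needs an unrecognised difference in recovery or response, and your core has already validated both forms in these very lines, wait included. Run it as planned. Add the two amounts, divide by protein, and report the fold change with its confidence interval.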